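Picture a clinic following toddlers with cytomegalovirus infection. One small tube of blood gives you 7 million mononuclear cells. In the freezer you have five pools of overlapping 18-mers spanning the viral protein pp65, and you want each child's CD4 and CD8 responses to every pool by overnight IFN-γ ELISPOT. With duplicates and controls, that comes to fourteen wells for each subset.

Depleting two half-samples throws away half your responders. Instead, use anti-CD8 beads once and plate both fractions. The captured CD8 cells, beads and all, respond about as well as CD4-depleted cells, without extra presenting cells. Your blood goes twice as far.

Keep the CD4 cells unbound, and give them 0.33 µg/ml of each peptide, against the 3.3 that CD8 cells need. Either capturing CD4 cells or giving them the high dose may cost about two thirds of their spots. Those estimates are tentative, so check them in your own responders.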